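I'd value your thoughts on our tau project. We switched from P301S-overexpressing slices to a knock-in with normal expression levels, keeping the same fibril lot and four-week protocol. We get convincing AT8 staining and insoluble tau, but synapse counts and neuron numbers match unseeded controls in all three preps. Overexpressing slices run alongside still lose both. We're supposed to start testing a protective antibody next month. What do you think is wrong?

Probably nothing is wrong. At normal expression levels, tau aggregation often runs well ahead of degeneration, and four weeks may be months too early. Your overexpressing slices show that the fibrils and damage assays work, so you most likely have a model of seeding without measurable injury yet.

I'd start next month, matching the endpoint to the model:

- Use the knock-in to test whether the antibody reduces AT8 and insoluble tau. Include an isotype control, and compare dosing at seeding with dosing about a week later to separate seed neutralization from effects on established pathology.
- Use the overexpressing slices to test protection of neurons and synapses.
- Start a knock-in time course now, with backup cultures, sampling monthly to about 24 weeks with age-matched unseeded controls, as long as those stay healthy. Prion-infected slices at normal expression can take as long to degenerate as the live mouse. Tau may differ, but use the time to any loss in seeded knock-in mice as a first estimate. Test protection here only once untreated seeded slices show loss.

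Meanwhile, compare synapse density near AT8-positive neurons with unaffected regions in your existing images, since averages can hide local loss. If the fibrils could contribute to your insoluble signal, run seeded tau knockout slices or use an antibody that distinguishes seed from host tau.

If longer cultures still show no loss, try a functional readout such as evoked field potentials or calcium imaging. I wouldn't raise the fibril dose just to force death, because you could end up studying direct seed toxicity.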